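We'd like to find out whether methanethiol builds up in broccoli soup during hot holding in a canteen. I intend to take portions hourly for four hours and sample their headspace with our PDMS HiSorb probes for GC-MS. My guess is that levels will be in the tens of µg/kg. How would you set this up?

Start with one SPME thin film plus one glass-jacketed PDMS stir bar, held over the soup at 40 °C for 150 minutes. In spiked mango purée, that arrangement measures about 5 µg/kg, while steel-cored probes like yours can miss hundreds. Soup is another matrix, and labs disagree in their results, so test both samplers under those conditions. Give each three vials of untouched soup and three each at 10 and 100 µg/kg of added methanethiol alone. Run the hourly series on probes only if they recover those additions without extra polysulfides.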